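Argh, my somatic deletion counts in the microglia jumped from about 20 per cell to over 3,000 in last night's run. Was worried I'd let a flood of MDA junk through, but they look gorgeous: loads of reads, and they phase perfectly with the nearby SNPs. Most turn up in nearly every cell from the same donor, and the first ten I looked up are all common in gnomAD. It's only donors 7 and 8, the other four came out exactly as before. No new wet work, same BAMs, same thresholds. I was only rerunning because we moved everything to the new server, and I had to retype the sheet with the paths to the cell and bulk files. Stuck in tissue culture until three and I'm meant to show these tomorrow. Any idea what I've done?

You've most likely swapped the bulk paths for donors 7 and 8 when retyping the sheet. Each donor's cells are then compared with someone else's bulk, so inherited deletions pass as somatic. That's why they phase perfectly, appear in nearly every cell and are common in gnomAD. Your BAMs should be fine.

When you're out at three:

1. Compare those donors' rows with the old sheet or old logs. Check the cell paths too, since swapping those has the same effect.
2. Run samtools view -H on the bulks actually used and check the SM tags. If the names are ambiguous, somalier will match cells to bulks by genotype.
3. If the pairing is right, open a few of those ten deletions in the bulk in IGV. Missing coverage suggests an incomplete copy or bad index, so compare checksums, then recopy and reindex. If the deletions are there, check any bulk VCF paths and the log for a failed germline subtraction.
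4. Fix the cause and rerun only those two donors from the first step that uses the bulk, in a fresh output directory so cached files aren't reused. Expect about 20 per cell again.

If the rerun won't finish tonight, show the previous results, since the data and thresholds haven't changed. Don't rescue last night's list by filtering on gnomAD, because rare inherited deletions would remain.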